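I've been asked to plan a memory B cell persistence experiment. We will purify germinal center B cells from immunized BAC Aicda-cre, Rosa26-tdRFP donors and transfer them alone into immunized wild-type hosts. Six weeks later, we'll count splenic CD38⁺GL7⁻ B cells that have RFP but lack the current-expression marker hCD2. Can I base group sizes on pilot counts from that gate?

I'm letting an inherited label stand for a cell type, which inflates counts whenever other cells have inherited it too. In intact mice of this strain, developing B cells can trigger Cre and mature into red naive cells that outnumber real memory. Labs disagree on the extent, so for counts in those animals I'd check transitional cells and require another memory marker.

But that needs naive cells or their precursors carrying the reporter. My hosts have no reporter, and receive only germinal center cells. A resting red B cell in them therefore descends from a germinal center cell, which is the history I want. I'll keep the gate and calculate group sizes directly from the pilot's mean and variance.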